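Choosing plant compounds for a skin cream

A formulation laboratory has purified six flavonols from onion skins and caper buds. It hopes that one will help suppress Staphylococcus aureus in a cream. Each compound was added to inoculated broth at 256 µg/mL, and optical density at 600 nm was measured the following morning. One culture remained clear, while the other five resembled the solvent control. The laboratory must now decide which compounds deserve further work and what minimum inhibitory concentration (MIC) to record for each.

Some flavonols inhibit S. aureus only within a narrow concentration window, with growth returning at just two to four times the MIC. A cloudy culture at 256 µg/mL therefore leaves lower concentrations unsettled. For now, record each of the five as "no inhibition at 256 µg/mL; MIC not determined," adding the incubation time.

The essential remedy is to give every compound its own dilution series.

1. Prepare 8, 16, 32, 64, 128, 256 and 512 µg/mL, all with the same solvent concentration. Skip nothing, since a window may occupy a single dilution.
2. Include an inoculated solvent control, a medium blank and a cell-free compound blank at each concentration. The compound blanks help distinguish pigment and precipitate from bacteria.
3. Incubate and read every well. Calculate percent inhibition as 100 × [1 − (test − compound blank)/(solvent control − medium blank)].
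4. Retain any compound reaching about 50% at any concentration, even if stronger doses fail. Averaging across doses or forcing a sigmoid fit can erase the signal.
5. Determine MICs over 2–512 µg/mL, going lower if the bottom well is inhibited. Report the lowest concentration that reproducibly prevents growth and any higher ones that allow it. Use "MIC > 512 µg/mL" only when the entire series grows.
6. Repeat any reversal with hourly readings for 24 hours to separate a real window from a pipetting error and to detect temporary inhibition.

The upper concentrations still matter. Other flavonols need more compound, and myricetin can kill at high doses without regrowth, so one compound's range cannot stand in for another's.

Evidence for reversal is limited, its cause is unsettled, and laboratories disagree even about the same flavonol. Establish the pattern in your own strain before choosing an ingredient.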